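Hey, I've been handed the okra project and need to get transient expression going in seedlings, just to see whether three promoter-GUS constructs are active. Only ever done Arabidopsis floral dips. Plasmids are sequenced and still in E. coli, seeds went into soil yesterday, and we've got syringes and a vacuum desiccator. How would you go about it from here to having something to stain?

I'd syringe infiltrate the cotyledons at about 10 to 14 days, using typical cotton conditions as a starting point.

1. Transform the plasmids into Agrobacterium now (your floral dip GV3101 is a reasonable start), along with 35S-GUS and promoterless controls. Allow two to three days at 28 °C and confirm by colony PCR. Check that your GUS has an intron, because Agrobacterium can otherwise stain blue itself.
2. Sow another batch this week as backup.
3. Resuspend overnight cultures to OD600 0.6 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 200 µM acetosyringone. Leave for three hours at room temperature.
4. Lightly nick the underside of each cotyledon, infiltrate with a needleless syringe and mark the soaked area. Use six seedlings per construct.
5. Keep them dark and humid overnight, then in normal light at 22 to 25 °C.
6. On day three, cut strips, rinse off the mucilage and vacuum infiltrate with 1 mM X-Gluc staining buffer containing 0.1% Triton X-100. Incubate overnight at 37 °C and clear in 70% ethanol.

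If syringing is difficult, submerge the shoots in suspension with 0.01% Silwet L-77, apply vacuum for two minutes and release slowly. If 35S is faint or blank, try LBA4404 alongside EHA105 or AGL1. LBA4404 can give much more signal than GV3101 in cotton, though it also provokes more wound response, and okra may favour a different strain. When 35S works but a test promoter doesn't, it may simply need another tissue or stimulus, but retry it in your best strain before calling it inactive.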